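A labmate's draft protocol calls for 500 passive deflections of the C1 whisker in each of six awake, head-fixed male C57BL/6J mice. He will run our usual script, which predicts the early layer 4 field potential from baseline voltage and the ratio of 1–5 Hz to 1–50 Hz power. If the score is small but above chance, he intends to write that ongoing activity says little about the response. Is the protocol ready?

Tune the ratio's numerator band for each recording before drawing that conclusion. In this preparation, 1–5 Hz understates predictability, and tuning lifts held-out variance explained by about half, although most variability remains unexplained.

He should keep baseline voltage and the layer 4 channel, withhold 150 trials, and run five-fold cross-validation on the other 350, varying the numerator's upper edge from 5 to 40 Hz. The best band is typically about 1–27 Hz. His write-up should give the selected band's score on the withheld trials.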